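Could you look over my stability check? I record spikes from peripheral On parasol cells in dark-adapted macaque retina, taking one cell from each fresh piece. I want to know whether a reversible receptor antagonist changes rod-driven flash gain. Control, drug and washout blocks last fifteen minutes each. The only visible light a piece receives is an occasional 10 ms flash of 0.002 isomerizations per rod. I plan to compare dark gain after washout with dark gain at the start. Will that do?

Yes, go ahead with that comparison. Repeated dark measurements become misleading in these cells when background light comes between them. A circuit nonlinearity suppresses weak responses in darkness, and it appears weaker after a background, so later responses can be inflated enough to hide rundown. Your pieces are fresh and see only sparse, very weak flashes. There is no background exposure to make the last block differ from the first.

Keep flash strength and spacing identical throughout, because dark gain depends on the strength used. On each trial, subtract the spike count expected from the preflash rate, then divide by 0.002. Average within each block once the solution has exchanged and the responses have settled.

Compare washout with control against their trial-to-trial uncertainty. If they agree, treat the recording as stable and report drug gain divided by control gain, along with the flash strength. If a difference persists, consider rundown or incomplete washout, as you normally would. A few recordings with vehicle alone on the same schedule will help you tell those apart.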